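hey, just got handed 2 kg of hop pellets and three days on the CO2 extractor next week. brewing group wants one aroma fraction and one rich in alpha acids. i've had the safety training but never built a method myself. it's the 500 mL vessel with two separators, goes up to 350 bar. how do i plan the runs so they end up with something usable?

I'd extract each load in two steps, taking the aroma at low pressure and then raising it for the alpha acids. That's easier on a first attempt than balancing two separators.

Keep the pellets sealed and frozen, and grind them cold to about 0.5 to 1 mm just before use. Load around 150 g without tamping, with glass wool at both ends.

For aroma, start at 90 bar and 45 to 50 °C, with about 2 kg/h of CO2 for an hour. Collect in a separator at about 45 to 50 bar and 20 °C, draining slowly so the volatiles don't blow away. Then change jars and go to 250 bar and 45 °C for about three hours, with the separator at 55 bar and 40 °C. Expect only a gram or two of aroma extract and roughly 15 to 30 g of resin, depending on variety. The resin will contain beta acids too, which is normal.

On day one, run that with an experienced user there for startup and venting, weighing fractions every 30 minutes. On day two, adjust. If the aroma cut is thick with resin, drop 5 to 10 bar, and if you get almost nothing, add 10. If resin is still coming at the end, try 300 bar or run longer. Use day three to repeat the best run and clean with ethanol. Four or five loads is realistic, so you'll have hops left over.

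If the aroma cut stays poor, extract at 250 bar with the first separator near 90 bar and 45 °C for resin and the second at the aroma collection settings. Either way, keep the pressure letdown valve warm, because resin plugs it.

Ask the brewers now for the pellets' alpha percentage and whether they can assay the resin by UV or HPLC, since they'll need that for dosing. Store everything cold in full amber containers.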